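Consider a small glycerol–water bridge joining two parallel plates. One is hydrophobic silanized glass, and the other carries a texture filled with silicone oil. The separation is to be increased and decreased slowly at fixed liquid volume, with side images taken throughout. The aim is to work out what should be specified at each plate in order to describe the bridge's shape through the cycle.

Measure the contact angle and contact radius separately at both plates, in the bridge itself with oil present. The reason follows from how the shape arises.

A slowly moved bridge stays close to equilibrium. Neglecting gravity, its pressure excess is Δp = γκ, where γ is the surface tension and κ is the sum of the principal curvatures. Its profile r(z) must also enclose the fixed volume, V = π∫r² dz. These relations need one further condition at each plate. A sliding edge can hold its angle while its radius changes, whereas a pinned edge holds its radius while its angle changes.

Between oil-free plates, each edge stays pinned until it reaches the advancing or receding angle, then slides. That produces two plateaus.

With one infused plate, oil crosses the bridge, but the glass does not become slippery. The infused end does most of the sliding at a nearly constant angle. The glass edge barely moves, so its angle changes steadily with gap. It shows no plateaus and covers a wider range than between oil-free plates. Both a single slippery angle and the dry limits therefore understate its range. Pinning by an oil ridge and a lowering of tension by an oil cloak are possible explanations, alone or together.

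The steps follow directly:

1. Calibrate side images that show both contact lines.
2. Record several slow cycles with oil present.
3. Extract the gap, both angles through the liquid and both radii from each frame.
4. Plot each angle and radius against gap, separating the two directions of travel.
5. Take the glass range as its maximum angle minus its minimum, and state the gap interval.

This captures the unequal response, although predictions made this way have yet to be compared with dry-angle predictions. The behavior is established for about 10 µL, 20 cSt silicone oil and one silane coating. For other choices, run the same steps and let those curves set the condition at each plate.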